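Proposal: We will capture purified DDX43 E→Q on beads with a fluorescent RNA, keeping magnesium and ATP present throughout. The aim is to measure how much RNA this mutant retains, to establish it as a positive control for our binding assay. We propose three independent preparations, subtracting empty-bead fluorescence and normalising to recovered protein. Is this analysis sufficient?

Review: Using a hydrolysis mutant as a trap raises the question of what it actually retains, since an arrested enzyme can keep its substrate while losing its protein partners. DDX43 E→Q does recover less Argonaute than wild type, so a partner survey built on it could understate real interactions however well it was replicated.

That weakness may well be present in these preparations, but it cannot affect the answer. The measurement is RNA held by the purified mutant itself, and no partner protein contributes to it. With ATP supplied, this mutant does hold RNA. Proceed with the three preparations, subtract the blank, and report RNA per recovered protein as proposed.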